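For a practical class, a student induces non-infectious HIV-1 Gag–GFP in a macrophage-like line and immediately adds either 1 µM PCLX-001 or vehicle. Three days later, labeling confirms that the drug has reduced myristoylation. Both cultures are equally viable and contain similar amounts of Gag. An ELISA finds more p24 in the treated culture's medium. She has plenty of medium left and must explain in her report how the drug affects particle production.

Question 1. Does the higher reading show that more particles budded?

It does not, because p24 ELISA counts soluble and particle-associated antigen together. In such cells, inhibiting myristoylation can raise total p24 roughly threefold even as particles become undetectable. Unassembled Gag apparently escapes in soluble form.

Question 2. What should she do with the remaining medium?

She should clear it at 3,000 g for 10 minutes, keep an ELISA aliquot, and pellet the rest through 20% sucrose at about 120,000 g for one hour at 4°C. She should blot equal proportions of the pellets, then calculate treated divided by vehicle for total, pelleted and cellular Gag.

Question 3. Which result would support blocked assembly, and how far can she generalize?

She should look for a total ratio above one, a pellet ratio well below one and a cellular ratio near one. Assaying the layer above the cushion would test soluble release directly. Evidence for the rise comes from one engineered line, so she should not assume it for primary macrophages, myristoylation-site mutants or other assembly inhibitors.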